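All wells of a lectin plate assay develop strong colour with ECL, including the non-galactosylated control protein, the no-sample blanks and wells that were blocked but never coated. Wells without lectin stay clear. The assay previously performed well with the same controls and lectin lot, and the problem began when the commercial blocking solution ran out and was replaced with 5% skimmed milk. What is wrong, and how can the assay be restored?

The milk is almost certainly the cause. ECL (Erythrina cristagalli lectin) binds terminal galactose, especially in N-acetyllactosamine, and milk glycoproteins carry plenty of it, so blocking has coated every well with ligand. That explains the colour in uncoated wells, while the clear wells without lectin exonerate the detection reagents.

To restore the assay:

- Start with a fresh plate and return to the original blocker, as washing will not rescue milk-blocked wells.
- Until it arrives, block for an hour with 1 to 3% high-purity BSA in TBS. Some grades contain contaminating glycoproteins, so test the lot first.
- If BSA gives background, use a commercial carbohydrate-free blocker or 0.5% polyvinyl alcohol. Avoid serum and casein, which also carry glycans.
- Remove milk from every diluent too, since its lactose inhibits ECL and can suppress real signal. Use TBS with 0.05% Tween 20 and 0.1 mM calcium chloride.

For a quick check, block uncoated wells with milk or the replacement, then add ECL with and without 0.2 M lactose. Milk should give strong colour that lactose suppresses, while a suitable blocker stays clear in both. Include asialofetuin-coated wells and your non-galactosylated control to confirm that discrimination is back.

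Discard the results obtained with milk and repeat those samples, because this background cannot be reliably subtracted.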